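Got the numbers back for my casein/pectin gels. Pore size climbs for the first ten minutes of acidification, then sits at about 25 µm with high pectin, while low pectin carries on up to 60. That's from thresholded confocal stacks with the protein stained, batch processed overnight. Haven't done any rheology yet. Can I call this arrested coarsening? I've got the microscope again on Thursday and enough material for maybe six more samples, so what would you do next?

Not yet, although arrest is plausible. First check the raw images and masks across the plateau, since batch thresholding can hide changes. If the same features persist in place, arrest is likely. If pores keep widening but contain protein specks, distance-based sizing may be treating those as walls. Measure some pores by hand, wall to wall, at both pectin levels to check.

On Thursday, I would:

1. Run three samples per pectin level, following one field every minute for 20 minutes, then every five to at least an hour. Stay at least 30 µm from the coverslip.
2. Log pH in a little of each mix at the same temperature, since pectin may shift gelation time.
3. Finish with fresh fields to check for bleaching or local pinning.

Reserve some material for an oscillatory time sweep (1 Hz, 0.5% strain). Gelation coinciding with the plateau would support arrest. Until then, write that pore size plateaus at about 25 µm.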